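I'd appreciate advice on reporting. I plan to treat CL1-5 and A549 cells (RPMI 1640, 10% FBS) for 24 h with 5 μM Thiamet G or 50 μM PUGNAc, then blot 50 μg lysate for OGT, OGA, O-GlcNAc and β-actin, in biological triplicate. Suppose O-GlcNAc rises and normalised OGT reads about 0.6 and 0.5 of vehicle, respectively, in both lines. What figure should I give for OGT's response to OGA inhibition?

The useful detail is that your two inhibitors differ in chemistry and selectivity. PUGNAc inhibits the lysosomal β-hexosaminidases as well as OGA, so with PUGNAc alone I would wonder whether the fall in OGT was a side effect. Thiamet G, however, is a nanomolar OGA inhibitor with very high selectivity over those enzymes, and at 5 μM it should block OGA while essentially sparing them.

For side effects to explain your result, both compounds would have to lower OGT by similar amounts, in both lines, through something other than the target they are known to share. That is unlikely, particularly when the rise in O-GlcNAc indicates that OGA has been inhibited. The direction also fits normal feedback: when O-GlcNAc is high, cells reduce OGT production, partly by retaining an intron in its transcript, and tend to make more OGA. A day is long enough for that to appear at the protein level.

I would therefore report that OGA inhibition lowers OGT protein by about 40–50% at 24 hours, giving each compound its own value. Suitable wording would be: "In CL1-5 and A549 cells, OGA inhibition for 24 h reduced β-actin-normalised OGT protein to approximately 0.6 of vehicle with 5 μM Thiamet G and 0.5 with 50 μM PUGNAc."

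Show the three biological replicates with the mean and standard deviation for each line and treatment, and put the O-GlcNAc and OGA blots alongside. The gap between 0.6 and 0.5 is within the usual scatter of triplicate western blots, so it gives you no reason to rank the drugs. If you need a single phrase for an abstract, say that OGT fell to roughly 50–60% of control.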